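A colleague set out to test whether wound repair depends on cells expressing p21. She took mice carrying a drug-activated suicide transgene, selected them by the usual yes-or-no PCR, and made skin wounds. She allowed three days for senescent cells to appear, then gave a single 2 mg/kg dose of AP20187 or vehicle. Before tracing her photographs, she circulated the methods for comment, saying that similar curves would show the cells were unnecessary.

Similar curves would be inconclusive, because this design favors a null result in two ways.

The chief weakness is unknown zygosity. Her PCR scores one copy and two copies alike, yet this dose may impair healing only in homozygotes. The likely, though unproven, reason is that heterozygotes express too little caspase.

The other weakness is the wait. Cells bordering a wound can produce p21 within about an hour and a half, using mRNA already present. Their useful work appears to come early, however numerous they become later.

I recommend that she first run genomic qPCR on the breeders and any saved ear clips. She should subtract the reference gene Ct from the transgene Ct, then subtract the equivalent value for a known heterozygote to obtain ΔΔCt. A value of 2^(−ΔΔCt) around two indicates homozygosity.

Next she should breed homozygotes for both treatments. Heterozygous pairs give a quarter, homozygote-by-heterozygote pairs give half, and homozygous pairs give all. Dividing the number needed by that fraction estimates the pups required. Wild-type mates give none.

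The main cohort should receive the same dose shortly before injury. A second should retain her day 3 schedule, so that genotype and timing can be judged separately, and wild types should receive drug as a control. She should photograph daily, scale areas to day 0, and test days 1–3 first, supported by epidermal tongue lengths from early sections.

At roughly 24 hours she needs p21 protein staining, as the mRNA is present regardless of injury. Separate dermal and epidermal counts will show which population was lost and can be credited with any effect. Finally, inhibiting p21 with 10 mg/kg UC2288 on days 0–2 versus days 3–5 would provide an independent test.

Reports from different labs conflict, and aged or chronic wounds may follow another timetable. Her own depletion counts and timing cohorts should decide whether this advice holds.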